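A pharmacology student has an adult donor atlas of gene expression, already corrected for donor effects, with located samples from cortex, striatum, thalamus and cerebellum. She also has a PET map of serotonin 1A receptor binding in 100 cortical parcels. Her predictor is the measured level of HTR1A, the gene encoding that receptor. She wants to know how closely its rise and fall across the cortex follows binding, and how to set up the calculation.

Each tissue sample reports local transcript abundance plus noise. Averaging the samples in parcel p gives an estimate of that abundance, mₚ. If receptor density rises roughly linearly with transcript, and binding rises with density, then bindingₚ = a + b·mₚ + errorₚ.

Which samples does this equation need? Noncortical tissue matters when the predictor is a gradient whose gene weights must be learned from position. Contrasts between structures help determine those weights, so one would fit partial least squares against coordinates throughout the brain and select cortex afterward. Here the predictor is one named gene. There are no weights to learn, and a thalamic measurement enters neither side of the equation.

She should therefore select the cortical samples at the outset, average HTR1A within each parcel for each donor, and average across donors. Least squares gives b = cov(m, binding)/var(m), and the squared correlation gives the variance explained. She should assess significance with a spin test, since two smooth maps can agree through position alone.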